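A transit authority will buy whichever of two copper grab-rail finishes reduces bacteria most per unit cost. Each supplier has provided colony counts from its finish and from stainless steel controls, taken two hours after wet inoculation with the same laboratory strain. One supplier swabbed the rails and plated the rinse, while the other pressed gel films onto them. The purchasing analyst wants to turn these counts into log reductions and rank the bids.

A colony appears only when a cell is collected and also survives collection. Suppose a rail carries H healthy and I injured cells. Let a and b be the collection efficiencies of contact plates and swabs, and r and s the fractions of collected injured cells that grow. Then:

Contact count = a(H + rI), and swab count = b(H + sI).

On steel, I is small, so the ratio is a/b, which is near one. On copper, injured cells probably dominate, recovering on gel but dying during rubbing and elution. With r far above s, the ratio can reach 100–1,000. This mechanism is inferred, but the bookkeeping below holds regardless.

Define G = mean log10(contact count) − mean log10(swab count), and efficacy E = mean log10(steel count) − mean log10(copper count). Subtraction gives:

E(swab) − E(contact) = G(copper) − G(steel).

Steel controls therefore fail to cancel the difference, and the supplier who swabbed could gain two to three logs from sampling alone.

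Before ranking, retest both finishes and steel by both methods under matched conditions, since G varies by product. Plate all swab liquid, treat zeros as below detection, and compare costs within each method.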